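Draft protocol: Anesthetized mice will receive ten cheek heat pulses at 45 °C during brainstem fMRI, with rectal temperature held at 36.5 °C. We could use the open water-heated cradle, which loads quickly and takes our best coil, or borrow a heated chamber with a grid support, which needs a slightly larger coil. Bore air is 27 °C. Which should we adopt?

Comments: The options differ in how much of the surface takes part in warming. Wherever a small contact compensates for widespread cooling, it must run well above the interior temperature. Warming the surroundings removes most of that demand.

In the open cradle, belly skin carries the load and could be hotter than your cheek stimulus. This may dampen the response you want, although that is untested in fMRI.

Choose the chamber. Floor heating alone can produce 44–47 °C at the contact, with a normal core and a back near 35 °C.

1. Calibrate thin fiber-optic probes inside the magnet.
2. Adjust floor and shell separately to hold the air near 36 °C.
3. Once the core is stable, measure ventral skin over the pipes and at mid-trunk, and dorsal skin.
4. Begin when every skin site and the rectum are within 0.5 °C of target.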